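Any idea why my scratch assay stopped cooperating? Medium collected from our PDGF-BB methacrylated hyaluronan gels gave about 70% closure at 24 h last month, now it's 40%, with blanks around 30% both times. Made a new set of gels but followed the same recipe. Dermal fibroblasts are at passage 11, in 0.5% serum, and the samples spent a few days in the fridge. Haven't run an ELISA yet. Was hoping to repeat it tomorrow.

Most likely there is less active PDGF-BB in these samples, and I'd suspect the fridge time first. It sticks to tubes at low concentrations in low-serum medium. Your unchanged blanks suggest that the scratch assay itself is fine.

The new gels come next, since a different polymer lot, lamp position or older PDGF aliquot can change what comes out of the same recipe. Third, passage 11 is getting late for primary fibroblasts, which can lose responsiveness while their baseline looks normal.

Go ahead tomorrow if you have confluent cells. Tonight, put them in 0.5% serum and start a fresh collection in low-binding tubes, matching last month's release window as closely as possible. Use unused gels if you can, since soaked ones have already lost their burst.

Run triplicates of blank medium, fresh PDGF-BB at 20 ng/mL, the fridge samples, the fresh collection and 10% serum. Then read the results like this:

- If the fresh collection works and the stored one doesn't, it was storage. Add 0.1% BSA to samples and blanks, and freeze single-use aliquots at -80 °C on collection.
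- If fresh PDGF works but neither gel sample does, look at the gels. Compare their swelling with the old batch, check the lamp and recast with a new PDGF aliquot.
- If serum works but fresh PDGF doesn't, try a new PDGF vial, then younger cells.
- If serum is weak too, thaw cells at around passage 4 to 7.

Freeze some of each sample for the ELISA. A low reading means poor release, loss to plastic or damage during curing, while a normal reading with responsive cells suggests inactive protein. If recast gels are still weak, try a shorter cure or soak the PDGF into cured, washed blanks, since curing radicals can damage or tether dilute protein.

Mark the plate so you image the same fields, and add a 12 hour picture, when proliferation contributes less. I'd also thaw an early vial today, so you don't lose a week if it turns out to be the cells.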